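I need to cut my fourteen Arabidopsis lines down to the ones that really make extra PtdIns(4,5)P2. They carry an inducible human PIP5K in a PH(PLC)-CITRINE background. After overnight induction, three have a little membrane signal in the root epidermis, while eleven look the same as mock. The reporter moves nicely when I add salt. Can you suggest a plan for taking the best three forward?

Hold on to all fourteen. This reporter can miss even an enormous kinase-driven rise in roots, and responding to salt does not prove it detects your enzyme's product. Radiolabel every line and the parent with ³²P, induced and mock, in triplicate, and quantify the lipids after thin-layer chromatography. Select lines with parent-like mock values whose PtdInsP2 share of labeled phospholipid and PtdInsP2/PtdInsP ratio increase consistently more than the parent's. For backup evidence, cross in PH(FAPP1) with another fluorophore and check that induction displaces it from the plasma membrane.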